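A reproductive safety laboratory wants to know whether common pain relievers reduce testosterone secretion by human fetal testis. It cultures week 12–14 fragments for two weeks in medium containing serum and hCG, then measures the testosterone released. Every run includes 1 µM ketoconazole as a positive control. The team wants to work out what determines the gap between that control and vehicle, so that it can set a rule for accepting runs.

Pooled testosterone reflects secretion summed over time. As an illustrative model, let secretion saturate as Mx/(1 + x), where M is the tissue's maximum output and x is steroidogenic activity, which hCG raises. A partial block multiplies x by a fraction f.

Dividing treated by vehicle output cancels M and gives f(1 + x)/(1 + fx). Fractional suppression is therefore (1 − f)/(1 + fx). As x grows, this approaches zero even though the drug still inhibits its target. Stimulation can thus enlarge the signal while erasing the contrast.

The best design keeps x low but output measurable, which unstimulated tissue achieves even in the second trimester. So run vehicle, ketoconazole and test drugs without hCG, and give 1 IU/mL hCG to separate fragments to verify responsiveness. Harvest all medium every 48 hours, pool each fragment's 14 days, and compute 100 × (1 − treated/matched vehicle mean) within each fetus. Accept runs only when ketoconazole lowers testosterone.

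This mechanism is unproven, and laboratories' findings conflict. Test it by measuring your positive control's suppression with and without hCG.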